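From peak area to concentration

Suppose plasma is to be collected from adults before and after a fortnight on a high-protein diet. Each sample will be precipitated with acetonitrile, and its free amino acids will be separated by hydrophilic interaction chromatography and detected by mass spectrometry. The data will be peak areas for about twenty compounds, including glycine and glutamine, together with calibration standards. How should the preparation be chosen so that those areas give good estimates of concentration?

Write peak area as A = c × f × r, where c is concentration, f is the fraction reaching the extract and r is instrument response. An extra preparation step increases A only if it increases f × r.

In untargeted reversed-phase plasma profiling, adding formic acid to 1% before acetonitrile raises that product on average. Here, however, free amino acids are measured by hydrophilic interaction chromatography. Acid gives them no signal gain and lowers glycine, phenylalanine, tryptophan and glutamine. Therefore, precipitate with plain acetonitrile and read concentrations from the calibration curves.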